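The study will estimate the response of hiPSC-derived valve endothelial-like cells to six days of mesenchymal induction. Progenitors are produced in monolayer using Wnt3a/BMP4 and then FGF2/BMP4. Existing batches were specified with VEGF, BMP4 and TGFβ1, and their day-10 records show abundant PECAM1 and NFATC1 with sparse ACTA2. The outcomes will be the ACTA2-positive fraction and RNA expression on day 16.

Each endpoint value reflects both the assigned treatment and any change already set in motion during specification. BMP4 and TGFβ1 promote mesenchymal transition, which probably explains why initially clean cultures can drift untreated and shrink the estimated response. Day-10 records will therefore not determine eligibility.

Batches without demonstrated stability will be rederived in E6 with 100 ng/mL VEGF alone from days 4 to 10. Controls will continue at that dose, while induced wells will instead receive 100 ng/mL FGF2 and 50 ng/mL TGFβ1.

For each line, we will compare day-10, uninduced day-16 and induced day-16 samples. A line qualifies if its controls preserve cobblestone morphology, PECAM1 and nuclear NFATC1, show no marked increase in COL1A1, POSTN, CDH2 or TWIST1, and cluster with day-10 samples, apart from induced ones. We will then report induced minus control ACTA2 percentages alongside all three values.

Support for this recipe is limited to one line, and experience across laboratories is mixed. We will stain untreated wells at intermediate times to establish whether and when ours drift.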